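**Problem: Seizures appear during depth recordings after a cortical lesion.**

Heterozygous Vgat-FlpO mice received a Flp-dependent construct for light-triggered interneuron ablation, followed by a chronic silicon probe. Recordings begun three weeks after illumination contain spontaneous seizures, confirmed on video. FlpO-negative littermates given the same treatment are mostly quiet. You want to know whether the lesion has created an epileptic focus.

**Explanation:** Injected, implanted Vgat-FlpO heterozygotes can seize without any lesion, sometimes as often as mice ablated weeks before. Quiet noncarriers therefore cannot implicate cell loss. Evidence is sparse and comes from cortical electrodes, so test your own preparation.

**Remedy:** Randomly assign identically operated carriers to ablation or sham treatment. Wait two weeks, record continuously for at least one baseline week, and continue through treatment and four more weeks. Subtract the sham group's mean change in seizure rate from the ablated group's. With baseline seizures, claim no more than worsening.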